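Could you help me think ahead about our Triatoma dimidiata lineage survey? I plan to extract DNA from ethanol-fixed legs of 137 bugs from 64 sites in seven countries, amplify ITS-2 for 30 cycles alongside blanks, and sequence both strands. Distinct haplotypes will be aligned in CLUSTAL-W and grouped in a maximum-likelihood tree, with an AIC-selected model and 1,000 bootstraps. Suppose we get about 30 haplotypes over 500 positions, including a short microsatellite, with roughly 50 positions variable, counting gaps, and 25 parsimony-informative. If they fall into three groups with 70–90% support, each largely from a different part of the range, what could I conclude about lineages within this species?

My first thought is the microsatellite, since repeat lengths can converge and CLUSTAL-W may place their gaps arbitrarily. To create three false groups, though, it would have to supply much of the informative signal. Standard likelihood models treat gaps as missing data, so length alone contributes little, and misalignment would be unlikely to follow geography. I'd confirm this by rerunning the tree without the repeat.

I also wonder about ITS-2 being multicopy, since different copies within a bug can give mixed traces. Concerted evolution usually keeps them similar, and they would need to differ about as much as the groups do to upset the result. Reading both strands should reveal mixtures that substantial, including possible hybrids.

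Then I ask how far one locus can take me. Twenty-five informative sites can reasonably resolve three main groups, though little of the branching within them, and introgression or ancestral variation could make other loci disagree.

I'd conclude that your sample of T. dimidiata contains three geographically structured ITS-2 lineages with moderate to good support, consistent with regional divergence. Whether they are reproductively isolated or deserve taxonomic rank would need independent loci and other evidence, especially where their ranges meet.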